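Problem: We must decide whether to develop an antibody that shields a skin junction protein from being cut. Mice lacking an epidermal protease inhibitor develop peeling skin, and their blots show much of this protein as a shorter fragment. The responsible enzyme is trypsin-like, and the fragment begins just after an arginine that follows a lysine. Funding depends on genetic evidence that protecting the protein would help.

Such fragments arise when an unrestrained protease cuts after a basic residue, called P1. Mutating the adjacent lysine as well may add little protection while disabling the protein. The resulting skin disease could make you abandon a good target.

Remedy: Knock in glutamine at the P1 arginine alone. Revisit the lysine only if substantial cutting persists in inhibitor-deficient skin.

Before making the funding decision, compare otherwise normal homozygotes with wild-type, substrate-null and protease-null mice for survival, histology and water loss. Normal abundance, localization and dimerization cannot replace this check. An allele resembling the substrate null cannot test your target. One resembling the protease null suggests that some cutting is necessary, which also matters for your antibody.

Score rescue before the allele causes its own defects. If it fails, check substrate abundance and delete the protease in that cross. Recovery without a further fall in cleavage implicates another protease action.

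This default rests on one protein, so let your own knockout comparisons decide whether the allele is usable.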